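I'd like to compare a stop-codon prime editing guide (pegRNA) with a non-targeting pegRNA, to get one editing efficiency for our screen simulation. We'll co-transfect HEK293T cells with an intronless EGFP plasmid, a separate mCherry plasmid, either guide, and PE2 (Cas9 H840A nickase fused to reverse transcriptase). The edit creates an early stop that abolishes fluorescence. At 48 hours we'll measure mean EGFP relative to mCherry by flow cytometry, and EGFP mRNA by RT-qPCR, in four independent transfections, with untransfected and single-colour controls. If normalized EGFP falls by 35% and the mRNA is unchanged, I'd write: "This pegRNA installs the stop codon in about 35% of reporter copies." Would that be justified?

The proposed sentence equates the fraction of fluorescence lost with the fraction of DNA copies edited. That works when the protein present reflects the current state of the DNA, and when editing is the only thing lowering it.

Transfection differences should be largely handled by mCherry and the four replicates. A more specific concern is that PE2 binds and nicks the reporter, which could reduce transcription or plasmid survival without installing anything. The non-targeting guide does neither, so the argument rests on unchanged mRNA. That argument holds only if every effect of targeting on protein shows up in transcript abundance. RT-qPCR counts a short stretch of RNA without showing how much fluorescent protein it produces, and no arm of this experiment has the reporter bound and nicked but left unedited. The assumption is therefore untested.

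Logic alone cannot say whether it fails, or in which direction. That knowledge is empirical: a targeted Cas9 nickase can reduce reporter protein somewhat while installing nothing and leaving mRNA level. The evidence is thin, the cause is unexplained, and there is no general correction factor. It does mean that the true edited fraction is probably below 35%. Neither mCherry nor further replicates would remove a background that occurs only on the targeted plasmid.

The revealing control is the same pegRNA with an H840A nickase that has no reverse transcriptase. If normalized EGFP in that group falls below the non-targeting value, targeting alone contributes to the loss.

The sentence would not be justified. The supported statement is that this pegRNA lowered normalized EGFP by 35%. For the simulation, amplicon-sequence reporter DNA from the same transfections and use the proportion of aligned reads with precisely the intended stop.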